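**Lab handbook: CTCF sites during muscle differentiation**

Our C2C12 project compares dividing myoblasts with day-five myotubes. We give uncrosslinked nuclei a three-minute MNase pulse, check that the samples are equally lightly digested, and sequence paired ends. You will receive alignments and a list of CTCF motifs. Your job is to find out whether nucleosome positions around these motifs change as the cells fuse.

The usual first move is to call every 130–200 bp fragment a nucleosome. That risks counting CTCF too, because occupied sites can protect about 122–137 bp.

1. Plot fragment length against distance from the motif in the more strongly bound state. Other groups get differing results, so check where our central cluster ends.
2. Take 162–188 bp for flanking nucleosomes, raising the minimum if that cluster reaches it. Light digestion leaves enough linker for this to work.
3. Set aside 138–161 bp. Losing the 147 bp reads is worthwhile because central fragments can extend into this range.
4. Track 122–137 bp separately, so that central changes remain visible.
5. With matching windows in both states, tally midpoints per 10 bp, smooth over three bins and divide by the region's average. This makes positioning comparable.
6. Run H3 ChIP on light and heavier digests before naming the central particle. Fragile nucleosomes should lose signal with more digestion.
7. Run CTCF ChIP in myoblasts and myotubes before claiming loss, since central fragments could fade while CTCF stays.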